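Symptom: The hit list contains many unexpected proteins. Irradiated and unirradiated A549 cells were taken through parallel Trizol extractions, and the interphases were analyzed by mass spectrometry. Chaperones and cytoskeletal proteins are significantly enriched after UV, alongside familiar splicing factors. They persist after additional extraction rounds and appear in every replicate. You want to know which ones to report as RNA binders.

Reporting them all would risk counting free protein as bound. Crosslinked complexes increase its recovery at the interphase, so a control extracted in another tube sets the background too low. Further rounds and replicates do not remove this bias.

To correct it, combine equal amounts of SILAC-labeled irradiated (CL) and unirradiated (nCL) cells before extraction. Precipitate the complexes from a chloroform emulsion with lithium chloride in isopropanol, since methanol precipitation also collects free protein.

For pooled samples only, calculate the bound-to-free ratio as (CL − nCL)/(2 × nCL). Distrust proteins with ratios below 1 or low abundance in the purified fraction, however significant they are.

Before any protease digestion, immunoblot equal aliquots with and without RNase. Include unirradiated material, nucleolin as a positive control and β-tubulin as a negative control, and stain for RNA to verify digestion. Attached RNA slows migration, so report binding only when RNase increases the band at the normal mass. Other hits remain "UV-enriched candidates" and need an independent in-cell assay, because this gel can miss true binders.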